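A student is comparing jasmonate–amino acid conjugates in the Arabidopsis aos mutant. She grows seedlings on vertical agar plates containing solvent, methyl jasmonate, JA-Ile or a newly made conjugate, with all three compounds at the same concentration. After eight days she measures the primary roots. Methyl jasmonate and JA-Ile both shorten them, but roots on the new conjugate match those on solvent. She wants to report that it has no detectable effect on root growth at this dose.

A response arises when a compound both reaches its target and acts there, so roughly, response = access × activity. A zero therefore speaks to activity only when access is plausible. In sprayed flowers, closed buds apparently shelter the anthers, and even JA-Ile barely restores fertility, leaving a candidate's failure unreadable. Here the roots touch the medium continuously, and identically supplied JA-Ile works, so this route can deliver a conjugate. She should calculate inhibition = 1 − (treated length / solvent length), give its confidence interval across plates, and report her conclusion as planned.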